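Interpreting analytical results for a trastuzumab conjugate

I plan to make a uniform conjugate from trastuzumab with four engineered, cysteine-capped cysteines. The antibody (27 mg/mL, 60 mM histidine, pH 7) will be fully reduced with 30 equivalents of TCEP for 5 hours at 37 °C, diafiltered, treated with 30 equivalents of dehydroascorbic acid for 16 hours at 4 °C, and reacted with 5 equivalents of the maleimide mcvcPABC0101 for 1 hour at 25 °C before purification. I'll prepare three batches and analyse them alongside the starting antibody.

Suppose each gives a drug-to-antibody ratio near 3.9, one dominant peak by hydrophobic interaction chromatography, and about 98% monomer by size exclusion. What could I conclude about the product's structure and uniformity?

Full reduction opens the four interchain disulfides as well as uncapping the engineered cysteines, so uniformity depends on how those bonds re-form. The two hinge cysteines on each heavy chain are only three residues apart and can pair with each other instead of with the opposite chain. This produces half-antibodies held together noncovalently. Other mispairings can leave light chains unlinked.

The planned assays would largely miss these forms. Mispaired cysteines take up no drug, so loading remains near four. Strong contacts between the chains preserve the assembled antibody during size exclusion and hydrophobic interaction chromatography, where retention mainly reflects drug load. Native pairing should predominate, but a mispaired fraction of roughly several percent to a few tens of percent is plausible, enough to undermine a claim of uniformity. Three batches would simply reproduce it.

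Incomplete reoxidation is a smaller concern. Remaining native thiols would pick up drug and give more heavily loaded species, although five equivalents of maleimide limit the extent. A dominant peak near four drugs argues against much of this.

The results would therefore establish reproducible, nearly uniform drug loading and little aggregation, consistent with conjugation at the engineered sites. They would not establish a single covalent structure, and the likeliest product is mostly native antibody mixed with disulfide isomers. Nonreducing capillary SDS electrophoresis against the starting antibody, with thiols alkylated, would quantify half-antibody near 75 kDa and free light chain. Denaturing mass spectrometry and nonreduced peptide mapping would then identify the pairings.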